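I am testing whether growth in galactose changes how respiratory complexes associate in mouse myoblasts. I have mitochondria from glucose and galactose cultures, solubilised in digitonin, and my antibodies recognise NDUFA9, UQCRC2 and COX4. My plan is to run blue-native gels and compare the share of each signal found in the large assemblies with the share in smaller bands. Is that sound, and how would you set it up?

Yes, blue-native PAGE suits this question. It becomes risky when the readout is ATP synthase assembly, because Coomassie G-250 can release F1 from Fo and create an apparent intermediate. That measurement calls for high-resolution clear-native PAGE. Your antibodies, however, detect Complexes I, III and IV in digitonin extracts, so none of your signals depends on F1 staying attached.

Keep the digitonin-to-protein ratio identical between cultures, since it strongly influences which supercomplexes survive extraction. Clear the extracts, add your normal Coomassie sample additive and load equal protein on a 3–12% gradient. Run both conditions side by side in the cold, then transfer to PVDF.

Use a separate replicate blot for each antibody, because the three complexes share supercomplex bands. With unsaturated exposures, divide the signal in supercomplexes by the total for that antibody in the lane. Bands containing all three complexes should line up across the blots. Compare these proportions across independently grown cultures and describe them as semi-quantitative. You have no reason to change gel systems.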